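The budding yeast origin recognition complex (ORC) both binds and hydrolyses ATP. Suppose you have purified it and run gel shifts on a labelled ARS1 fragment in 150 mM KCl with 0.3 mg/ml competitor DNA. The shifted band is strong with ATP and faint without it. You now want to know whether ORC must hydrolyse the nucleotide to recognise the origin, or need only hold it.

Most people would first try Orc4-R267A, a hydrolysis-defective arginine-finger mutant that looks normal in mild footprinting assays. In gel shifts this stringent, however, it lacks the roughly sevenfold ATP stimulation of wild type, so its faint band would wrongly suggest that binding requires hydrolysis.

Instead, run wild-type ORC with ATP, with slowly hydrolysed ATPγS and with no nucleotide on one gel. Calculate shifted/(shifted + free) for each lane and divide by the ATP value. Expect ATPγS to give a value near one, meaning that ORC binds well with hydrolysis suppressed.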